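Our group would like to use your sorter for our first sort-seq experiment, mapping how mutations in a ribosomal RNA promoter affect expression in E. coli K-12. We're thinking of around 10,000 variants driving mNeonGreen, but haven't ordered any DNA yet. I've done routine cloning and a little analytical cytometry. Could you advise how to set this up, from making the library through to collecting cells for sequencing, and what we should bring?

I'd order a designed oligo pool, clone it into a low-copy reporter, and sort into four to six bins. Before ordering, book a short pilot with the wild-type promoter, a weakened mutant and a promoterless control. Ribosomal RNA promoters are very strong, so you need to check for burden and confirm that everything fits on scale.

Include all single substitutions, your chosen combinations and those controls. Keep the region short enough to sequence directly with overlapping paired reads, and include the UP element, plus the Fis sites if they interest you. Barcodes need an extra mapping run but help distinguish single mutants from sequencing errors. Amplify for about 12 cycles and use Golden Gate to clone into a kanamycin pSC101 vector with flanking terminators and RiboJ. Aim for a million transformants, sequence the pool, and freeze single-use aliquots.

The strongest variants may never form colonies, leaving a false ceiling and an excess of weakening mutations. To check, compare colony yields with small weakened and promoterless libraries in matched, replicate assemblies, and compare variant frequencies before and after cloning. If you see selective loss, or the pilot shows slow growth, try integrating the reporter in single copy or using an unrelated one, then recheck. Don't rely on weakening the ribosome binding site, since transcription or the RNA itself may be the problem. If losses persist, report your top value as a lower bound on the maximum.

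Growth state matters especially here, because these promoters respond to growth rate and ppGpp. Dilute at least 1,000-fold into defined rich medium, harvest at an OD600 of 0.2 to 0.3, and dilute into cold, filtered PBS at roughly five million cells per ml. Run at least two independent cultures on different days.

Plan on triggering on side scatter, gating out clumps and running a few thousand events per second. Space bins across log fluorescence and collect two to five million cells in total, allowing about three hours with setup. Record each bin's boundaries, cell count and share of the population, since you need these to turn reads into expression. Regrow briefly, miniprep and index each bin, aiming for 10 million reads per replicate, and sequence an unsorted sample too.

Bring the strained library, the three controls grown alongside it, spare PBS, labelled collection tubes containing LB, selective plates for checking recovery, and your biosafety details. Please confirm tube sizes with us when booking.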